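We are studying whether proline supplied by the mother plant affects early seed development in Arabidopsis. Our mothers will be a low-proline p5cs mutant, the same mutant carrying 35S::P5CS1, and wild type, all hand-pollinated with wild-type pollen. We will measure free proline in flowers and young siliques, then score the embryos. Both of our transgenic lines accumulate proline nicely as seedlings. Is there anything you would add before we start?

I would add a mild salt treatment, because your mothers must keep making proline well after bolting. A 35S-driven P5CS transgene can switch off at about that time, whatever the seedlings showed. You could then dismiss a maternal effect without ever having raised the supply. With only two lines, you also cannot afford to discard those that go quiet.

From the start of flowering until the last silique is harvested, irrigate twice per week with 100 mM NaCl, which is 5.84 g per liter. Treat half the mothers of each genotype and leave the others on water. Judge the transgene against salted untransformed mutants, since salt also stimulates native P5CS1.

Take a minimum of three inflorescence samples per group. You want proline in treated transgenics to be distinctly above treated mutants and close to untreated wild type. Cross flowers that formed during treatment, and weaken the solution if wild-type pollen or seed set suffers.

The evidence is limited to one group and concerns flowers, so confirm recovery in your siliques before interpreting the embryos.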